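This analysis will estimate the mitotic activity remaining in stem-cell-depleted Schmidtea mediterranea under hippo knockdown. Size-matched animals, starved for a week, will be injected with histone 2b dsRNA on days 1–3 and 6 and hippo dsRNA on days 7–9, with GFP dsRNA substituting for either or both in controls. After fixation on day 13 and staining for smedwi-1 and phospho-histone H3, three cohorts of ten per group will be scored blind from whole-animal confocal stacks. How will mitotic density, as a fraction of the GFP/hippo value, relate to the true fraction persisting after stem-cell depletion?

My first thought is whether the two dsRNAs could compete for the silencing machinery. To inflate the remaining fraction, hippo dsRNA would have to rescue neoblasts from histone 2b knockdown. But that knockdown acts within days and has a six-day head start, so depletion should be well advanced by day 7, and smedwi-1 staining would expose a failure. Conversely, the first dsRNA might weaken hippo silencing, but the GFP/hippo animals receive the same prior load. Bias would need substantially stronger competition from histone 2b than from GFP, which I have little reason to expect with three fresh hippo injections.

I also wonder whether phospho-histone H3 could count stalled mitoses, since it marks cells in mitosis regardless of whether they finish. Any prolongation caused by hippo loss is shared by both groups and should largely cancel. Histone shortage chiefly impairs replication and eliminates cycling cells, so I would not expect a large stalled mitotic population on day 13.

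I therefore expect mitotic density in histone 2b/hippo animals, divided by the GFP/hippo value, to approximate the true persisting fraction. It will probably be small, with correspondingly little smedwi-1 staining.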